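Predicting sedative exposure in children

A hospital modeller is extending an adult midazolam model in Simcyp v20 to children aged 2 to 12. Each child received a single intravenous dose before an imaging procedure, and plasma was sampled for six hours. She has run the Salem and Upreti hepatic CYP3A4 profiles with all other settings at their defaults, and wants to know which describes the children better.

Plasma concentrations reflect intestinal CYP3A4 mainly when a drug crosses the gut wall during absorption. For oral drugs extensively extracted there, gut ontogeny needs separate testing, because Salem loads a maturing intestinal curve and Upreti loads none. These children were dosed intravenously, so that difference hardly matters and her comparison stands.

She should calculate predicted/observed AUC for each child and prefer the profile with ratios closest to one and the least age trend. Published experience with these profiles is mixed, so her own concentrations should decide.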